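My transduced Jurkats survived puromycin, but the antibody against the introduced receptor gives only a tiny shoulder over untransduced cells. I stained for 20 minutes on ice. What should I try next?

I would next stain a known positive cell alongside your Jurkats, using a titrated antibody in PE or APC. The likeliest explanation is low receptor expression, since cells can survive puromycin with very little transgene, but you need to know that the stain works. Twenty minutes on ice is normally adequate.

A convenient positive control is 293T cells transiently transfected with the same plasmid and harvested without trypsin after 48 hours. Try the recommended antibody amount and threefold above and below it, with a viability dye and untransduced cells at each concentration. Include one tube for 30 minutes at room temperature, which helps some antibodies and receptors. If the control is also dim, try another clone against an extracellular epitope and sequence the plasmid.

If the control is bright, stain the Jurkats both intact and after fixation and permeabilisation, using an antibody or tag that tolerates fixation. A strong signal only inside the cells suggests a trafficking problem. Check the signal peptide, tag position and any required partner chain. For example, CD16A needs CD3 zeta or FcR gamma, and NKG2D needs DAP10. Supplying a missing partner will help more than adding virus.

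If both stains are weak, expression is probably low. Confirm that your puromycin dose killed all untransduced cells, typically at 0.5 to 2 µg/mL within three to five days, and reselect if it didn't. Then sort the brightest 5% or so, expand for one to two weeks and restain. Freeze some as soon as they look good, because expression can drift.

If they fall back to a shoulder, transduce again with more virus, spinning at about 800 g for 60 to 90 minutes with 4 to 8 µg/mL polybrene. I would use an EF1 alpha promoter, since CMV can be weak or silenced in T cells, and link the receptor to puromycin resistance through an IRES or 2A so that survival depends on the same transcript.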